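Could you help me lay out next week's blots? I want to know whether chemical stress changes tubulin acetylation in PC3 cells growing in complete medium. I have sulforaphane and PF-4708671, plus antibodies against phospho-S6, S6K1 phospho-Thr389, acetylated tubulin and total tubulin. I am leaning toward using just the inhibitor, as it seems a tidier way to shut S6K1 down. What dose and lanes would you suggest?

Your question is about stress, but your only treatment would be an inhibitor given to unstressed PC3 cells. There, expect PF-4708671 to lower acetylated tubulin while raising phospho-Thr389. In mouse embryonic fibroblasts, sulforaphane raises acetylation and lowers phospho-Thr389. Each reduces phospho-S6, so losing that band would not show that you had recreated stress.

The drug is also less tidy than it looks. It alters S6K1's activity and phosphorylation together, so you cannot count on the protein's non-catalytic functions being preserved.

Try sulforaphane against its vehicle first. If you still want to substitute the inhibitor, run four conditions together: sulforaphane, its vehicle, drug and its vehicle. Begin with 10 µM drug for 3 hours, adjusting as needed. Probe for phospho-S6 and both tubulin signals, then compare each acetylated-to-total ratio with its own control. Phospho-S6 tells you whether inhibition worked, and a stronger Thr389 band is no sign of failure.

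If phospho-S6 falls under both treatments while acetylation parts ways, drop the substitution and draw your stress conclusions from the sulforaphane lanes.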